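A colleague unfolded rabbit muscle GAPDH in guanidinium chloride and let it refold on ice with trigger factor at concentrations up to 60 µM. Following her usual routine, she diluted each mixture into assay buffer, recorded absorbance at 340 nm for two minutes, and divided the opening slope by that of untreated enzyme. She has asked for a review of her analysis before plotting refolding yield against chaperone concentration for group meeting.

A GAPDH subunit can be almost fully folded on trigger factor and still contribute no activity until it joins a tetramer. After dilution, rebinding competes with that assembly. The resulting lag grows with chaperone concentration, so her calculation could make successful folding look like inhibition.

Her recordings are too short to repair by refitting, because upward curvature can persist beyond ten minutes. She should repeat the assays, beginning with the 60 µM mixture and allowing perhaps an hour to learn when its slope stops increasing. Enzyme amount and dilution must match throughout, and substrate must last.

The essential change is to fit each curve over its own steepest sustained linear region. That region will come early for untreated enzyme and later with more chaperone. After subtracting the blank slope from both, she should express each sample's slope as a percentage of the untreated enzyme's slope.

Any curve cut short by substrate depletion or product accumulation gives only a lower bound. Yield may still drop at the highest concentrations, and she should report that without assuming the lag explains it.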